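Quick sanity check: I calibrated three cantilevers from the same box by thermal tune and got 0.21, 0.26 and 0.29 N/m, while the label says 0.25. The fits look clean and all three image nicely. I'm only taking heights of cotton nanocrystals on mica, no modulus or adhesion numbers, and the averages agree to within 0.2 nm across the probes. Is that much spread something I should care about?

No, that spread is normal, and it doesn't matter for your height measurements. The label gives a nominal value, and because stiffness scales with the cube of cantilever thickness, small manufacturing differences easily produce what you're seeing. Thermal tune itself is typically only good to about 10 to 20%, and all three values are within 16% of the label.

Your heights come from the Z scanner calibration. The spring constant only affects how hard you press, and cellulose nanocrystals are stiff enough that such a small difference won't noticeably compress them at gentle imaging forces. Agreement within 0.2 nm across three probes bears that out.

Carry on with any of the three and keep the setpoint as gentle as stable tracking allows. For accuracy, your effort is better spent masking the crystals before flattening and measuring isolated ones against the adjacent mica. If Z hasn't been checked recently, scan a small step-height standard, since a scale error there would affect all three probes equally.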